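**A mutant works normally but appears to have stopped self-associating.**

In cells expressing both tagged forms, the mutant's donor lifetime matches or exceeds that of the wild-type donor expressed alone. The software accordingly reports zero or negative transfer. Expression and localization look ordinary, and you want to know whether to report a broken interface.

Suspect the reference first. A substitution remote from the fluorophore can raise its intrinsic lifetime enough to mask real quenching. Such shifts are unexplained and their frequency is uncertain, so test directly. Repeat the session with donor-only cells for every variant, including those that looked unremarkable, and keep the compartment and settings constant. Recalculate E = 1 − τDA/τD from each variant's own amplitude-weighted lifetimes, with τDA from paired cells and τD from donor-only cells. If transfer reappears, the borrowed baseline concealed it. If it stays low, check association by another assay.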